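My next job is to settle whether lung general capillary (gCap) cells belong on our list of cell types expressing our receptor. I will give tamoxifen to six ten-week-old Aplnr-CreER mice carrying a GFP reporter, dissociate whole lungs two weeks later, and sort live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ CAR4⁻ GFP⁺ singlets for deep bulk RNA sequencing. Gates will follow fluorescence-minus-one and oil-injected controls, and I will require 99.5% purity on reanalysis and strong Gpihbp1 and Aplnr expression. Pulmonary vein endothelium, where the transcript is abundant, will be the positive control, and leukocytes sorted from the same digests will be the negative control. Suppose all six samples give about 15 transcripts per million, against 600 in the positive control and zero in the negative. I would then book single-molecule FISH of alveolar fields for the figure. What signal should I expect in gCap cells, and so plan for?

Fifteen transcripts per million is an average over everything in the tube. If a small endothelial cell holds roughly 100,000 messenger RNAs, that could mean one or two copies in every cell. But 15 is also 2.5% of 600, so one cell in forty expressing at the venous level would supply it all, assuming similar RNA content. Those two populations would look very different by FISH.

Free RNA from the digest is an unlikely source, because leukocytes from the same suspension read zero. Sorting errors also fall short: even if the entire 0.5% impurity were vein cells, it would contribute only about 3 transcripts per million. The oil controls cover tamoxifen-independent labelling.

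Could vein cells sit legitimately inside my gate? They are CD31 positive and CAR4 negative, so only GFP excludes them. Aplnr is enriched in gCap cells, but capillaries grade into venules, and I have nothing showing that this driver spares that junction. Even modest Cre expression can switch a reporter on permanently. A labelled venular cell would count as pure on reanalysis, while the gCap majority would still give strong Gpihbp1 and Aplnr. Agreement among six mice does not help, since they share the same driver and anatomy.

That possibility survives, and it needs only a small contribution from a neighbouring tissue already known to be rich in the transcript. If it is right, alveolar fields would show nearly blank capillaries with occasional bright cells at venules, which I could misidentify as gCap cells if I relied on GFP.

I therefore expect most gCap cells to be at background, though only with moderate confidence, since sparse genuine expression also fits. Before booking, I will check whether venous markers such as Slc6a2 appear in my reads at a few percent of their vein levels. I will also include a venous probe in the FISH to identify any bright cells. I will plan for a negative gCap panel beside positive venules, and leave gCap cells off the list unless capillaries away from veins show signal.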